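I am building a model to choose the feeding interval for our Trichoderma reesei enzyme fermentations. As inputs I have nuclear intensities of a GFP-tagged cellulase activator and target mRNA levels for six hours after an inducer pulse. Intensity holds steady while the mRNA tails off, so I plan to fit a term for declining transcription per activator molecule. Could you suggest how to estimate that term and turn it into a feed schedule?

Check the activator input before fitting. The protein may be disappearing while its protease-resistant GFP lingers in nuclei, and your model would mistake that loss for weaker activity. Repeat one pulse, freezing biomass alongside each image. Run equally loaded anti-GFP Western blots of cold, protease-inhibited extracts, resolving the fusion from 27 kDa free GFP. Divide full-length signal by all GFP-specific signal. If that share stays high, keep your intensities. If it falls, substitute loading-normalized full-length values from nuclear fractions. Then see whether the extra term is still needed before setting the feeds.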